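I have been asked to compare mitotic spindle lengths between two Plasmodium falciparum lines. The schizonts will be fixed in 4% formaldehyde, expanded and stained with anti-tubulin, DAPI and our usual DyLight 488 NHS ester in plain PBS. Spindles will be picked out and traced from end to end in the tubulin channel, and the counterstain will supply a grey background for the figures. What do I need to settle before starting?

The main job is to trace each spindle in three dimensions and divide its length by that gel's expansion factor. A tilted spindle looks too short in projection, and unequal swelling could pass for a difference between lines.

Does the counterstain need changing? Its diluent matters when I have to place something relative to a membrane. In schizonts like these, the dye in plain PBS picks out protein-dense structures, while 10 µg/mL dye in 3% BSA/PBS outlines the red cell, the parasite and its nuclei. The BSA has to be present with the dye, as blocking beforehand does not do it. If I were asking whether a microtubule reached the nuclear envelope, I would switch.

Here, though, both endpoints come from the tubulin antibody, and so does the choice of spindles. No membrane enters the measurement. The PBS pattern also shows centriolar plaques, which will make a useful backdrop. I will note the diluent with the images and stain both lines in plain PBS as usual.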